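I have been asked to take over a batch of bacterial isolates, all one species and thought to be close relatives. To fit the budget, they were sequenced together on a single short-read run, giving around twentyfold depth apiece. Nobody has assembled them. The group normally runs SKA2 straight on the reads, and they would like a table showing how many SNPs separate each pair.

Before making the table, I need to know whether real k-mers can clear the error filter. The default requires five sightings. My k-mer coverage is at best depth × (L−k+1)/L for read length L, quality filtering lowers it again, and each site has to pass in two samples. I could lose a large share of the differences without any warning.

The cutoff therefore has to come from the counts. I'll run `ska cov` at my intended k, making sure to include the weakest samples, and view its suggestion alongside the dip in the histogram. The dip is the more sensitive option here. Then I'll give the reads to `ska build` with that `--min-count`, which I expect to be 3.

Totals from `ska nk` should be near genome size. Well under would suggest dropout, and well over would suggest errors or contamination. I'll also examine each pair's missing sites and repeat the distances at adjacent cutoffs. Unsettled conclusions would call for more reads or mapping.

My table will state depth and cutoff, noting that around a tenth of SNPs may remain undetected.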